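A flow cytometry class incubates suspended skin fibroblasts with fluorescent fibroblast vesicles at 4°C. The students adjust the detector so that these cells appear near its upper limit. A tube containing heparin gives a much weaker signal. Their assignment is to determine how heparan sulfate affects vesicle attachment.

**Does the heparin tube show that heparan sulfate anchors vesicles?**

No. Heparin binds more partners, and native heparan sulfate can obstruct attachment. Removing it from cells or vesicles may double binding or more.

**What should the students change?**

They should set the detector using heparinase-treated cells, keeping 0.1 to 5 times control linear. Otherwise, gains run off scale.

**What decides the answer?**

Digest each surface separately, confirm removal, and divide background-corrected fluorescence by mock values. Ratios consistently above one support a barrier. Results differ among laboratories, so test each pairing yourself.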